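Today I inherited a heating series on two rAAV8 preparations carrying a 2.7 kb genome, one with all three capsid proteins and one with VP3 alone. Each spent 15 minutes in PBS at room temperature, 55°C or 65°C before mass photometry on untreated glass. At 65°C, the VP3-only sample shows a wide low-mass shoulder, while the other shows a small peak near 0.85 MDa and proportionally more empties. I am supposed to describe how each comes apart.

Intact capsids can produce broad counts below 2 MDa when they keep binding and unbinding, apparently from the brief contacts themselves. Heat makes VP1/VP2-containing capsids stick, but VP3-only capsids keep leaving. That shoulder therefore need not mean extra fragmentation. Subtraction won't help me, since blanks lack capsids and heating changes adhesion.

My first job is to plot all six signed histograms and get U = unbinding/(binding + unbinding) from mirrored capsid windows. If the positive and negative low-mass spreads both follow U, I will suspect background. I will only write "fragments" if sedimentation velocity at 230 and 260 nm finds slower material.

The 0.85 MDa peak could be real genome, in which case nuclease should remove it. Comparing digested and undigested samples will also uncover tethered DNA.

The empty fraction must exceed a verified full-only control's mean plus three standard deviations. Before calling it ejection, I need empty-free material or an internal standard, because full capsids may disappear preferentially. Absorbance lost in a slow spin will show aggregation.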